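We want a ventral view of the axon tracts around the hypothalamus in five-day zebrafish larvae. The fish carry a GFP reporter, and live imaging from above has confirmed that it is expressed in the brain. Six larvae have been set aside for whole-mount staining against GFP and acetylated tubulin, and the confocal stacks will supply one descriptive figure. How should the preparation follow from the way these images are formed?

A confocal image requires antibody to reach the tissue and light to travel in and out. From about three days, the eyes, jaw and gills obstruct lateral and ventral views, so this brain must be exposed.

Exposure by hand costs roughly five minutes per specimen. For N larvae, the labor is therefore:

T ≈ 5 × N minutes.

When N approaches a hundred, T fills a working day. It then pays to fix in 2% trichloroacetic acid, digest briefly with collagenase and swirl the batch until the brains come free. That saving has a price, because the digestion needs a pilot, some antigens survive poorly and bright-field anatomy becomes indistinct.

Here N is six, so T is about half an hour. A pilot alone would take longer, and ordinary dissection is the right choice.

Fix the anesthetized larvae in 4% paraformaldehyde, wash them, and remove the eyes, jaw and overlying tissue with fine forceps. Permeabilize and stain as usual, mount with the ventral surface toward the objective, and confirm that the tracts are unbroken.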